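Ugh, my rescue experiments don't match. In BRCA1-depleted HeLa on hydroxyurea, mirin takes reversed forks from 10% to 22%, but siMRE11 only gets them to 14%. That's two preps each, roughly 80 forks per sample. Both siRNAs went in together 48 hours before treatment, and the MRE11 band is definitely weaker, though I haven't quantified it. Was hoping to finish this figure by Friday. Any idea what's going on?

My best bet is incomplete MRE11 knockdown, but your two rescues may not really disagree. With about 160 forks per condition, you're comparing roughly 35 reversed forks with 22, a difference that sampling noise could still explain. The siRNA result isn't distinguishable from your 10% baseline either, so check whether both preps show the same pattern.

Quantify the knockdown today by running your lysate beside 100%, 50%, 25% and 10% of the control. A clearly weaker band can leave plenty of nuclease, and cotransfected siRNAs can compete. If more than about 20% remains, transfect siMRE11 at 72 hours before treatment and again with siBRCA1 at 48 hours, starting at 20 nM each. Equalize total siRNA with a nontargeting control, blot for BRCA1 too, and check that EdU incorporation holds up.

If the knockdown is already strong, the difference could come from mirin, since inhibiting MRE11 isn't equivalent to removing it and the drug has off-target effects. Fibers are the quickest test. Give 30 minutes each of CldU and IdU, then your usual hydroxyurea treatment, comparing siBRCA1 alone with added mirin, siMRE11 or both. If mirin improves protection after a partial knockdown, residual MRE11 is likely. If it still does so after near-complete depletion, be more suspicious of the drug, and fall back on a second siRNA and PFM39, another MRE11 exonuclease inhibitor.

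For Friday, I'd prioritize the blot and score more forks, blinded, from the grids you already have. Show each prep as its own point, include the knockdown level, and describe the siRNA effect as inconclusive if it stays at 14%. You'll want a third prep before publication, because extra forks can't replace a biological replicate.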